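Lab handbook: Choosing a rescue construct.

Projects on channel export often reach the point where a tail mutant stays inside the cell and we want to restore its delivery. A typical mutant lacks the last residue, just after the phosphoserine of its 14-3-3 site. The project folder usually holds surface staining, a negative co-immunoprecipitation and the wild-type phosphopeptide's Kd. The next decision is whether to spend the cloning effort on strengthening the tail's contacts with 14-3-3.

Estimate the mutant's Kd from its parent, and measure binding and phosphorylation separately before designing any rescue. The phosphorylated mutant may already bind well enough, in which case better contacts address the wrong defect.

1. Write down 3 to 25 times the parent's Kd. A 0.1 µM parent suggests 0.3 to 2.5 µM, even with a blank co-immunoprecipitation. Cells must add and maintain the phosphate, and the deletion can compromise that too. The factor is a starting guess drawn from few tails, and it does not apply if the phosphoserine is gone.

2. Check it with synthetic phosphopeptide, which bypasses the kinase. Mix about 10 nM labelled peptide with 1 nM to 100 µM 14-3-3, including an unphosphorylated control. Start with gamma or eta, because sigma can miss binding. Fit signal = baseline + amplitude × P/(Kd + P), where P is protein concentration, and resample around Kd.

3. Run a short kinase reaction on both tails, since long ones conceal slow phosphorylation. Obtain the cellular phosphorylated fraction, f, from phosphate-affinity gels, using phosphatase-treated and serine-to-alanine lanes to assign bands.

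4. Calculate occupancy as f × P/(Kd + P) for partner in excess. This shows which term limits binding. At a given f, no gain in affinity can lift occupancy above f.

5. Test any neighbouring site with singly and doubly phosphorylated peptides. A phosphate directly upstream can severely weaken binding, so a rescue based on more kinase could backfire.

6. Titrate a weak but functional native tail with the same isoform and method. This shows what affinity is compatible with export, without the discrepancies between instruments.

7. Choose the construct. If the mutant binds at least as tightly as that reference, investigate restoring phosphorylation first, and check COPI binding, because the phosphate itself can block retrieval. If it is well phosphorylated but binds much more weakly, improving contacts is reasonable.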